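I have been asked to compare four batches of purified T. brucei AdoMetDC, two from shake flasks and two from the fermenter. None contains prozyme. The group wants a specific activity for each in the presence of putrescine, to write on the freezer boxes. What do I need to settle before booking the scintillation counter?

The natural first move is to combine everything and start the clock. That could undersell a good batch, because this enzyme is said to reach its full rate with putrescine after a warm incubation, with no change in the rate without it. I can't correct afterward for a shortfall of unknown size. I'll split each batch into 30 µM portions, with and without 4 mM putrescine, and stagger them so that each spends 2 h at 37°C before receiving substrate. The boxes will carry both rates per milligram and those conditions.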